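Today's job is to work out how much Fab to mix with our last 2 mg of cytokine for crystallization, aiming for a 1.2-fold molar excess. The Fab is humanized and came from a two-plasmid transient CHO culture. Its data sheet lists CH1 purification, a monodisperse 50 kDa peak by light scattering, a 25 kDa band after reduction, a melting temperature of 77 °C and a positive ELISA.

Before committing the cytokine, I need to know how much of this protein contains light chain. BiP usually holds lone heavy chains inside the cell, but some humanized ones pair up and get out, even alongside light chain. The resulting disulfide-linked Fd homodimer would match every physical measurement on this sheet, while a minority of true Fab could explain the ELISA. My intended excess could really be a shortage.

I will send an unreduced aliquot for intact LC-MS and compare it with the predicted Fd–light, Fd–Fd and light–light masses, including modifications and a 2 Da loss per disulfide. Merely seeing both chains after reduction would leave a mixture possible.

If only Fd–light appears, I can mix as planned. If Fd–Fd is the sole additional species, I will resolve the reduced chains, measure their calibrated molar ratio R (Fd over light), and calculate the dimer fraction as (R−1)/(R+1). Just one-sixth inactive dimer would erase my excess. For crystals, I would rather remake it with extra light-chain plasmid, confirm mass and binding, and then calculate the volume.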